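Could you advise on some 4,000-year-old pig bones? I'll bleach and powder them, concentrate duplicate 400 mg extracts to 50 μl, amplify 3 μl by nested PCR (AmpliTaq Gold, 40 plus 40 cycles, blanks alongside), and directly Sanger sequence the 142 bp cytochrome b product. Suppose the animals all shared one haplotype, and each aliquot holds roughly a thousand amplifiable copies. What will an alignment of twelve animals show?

Consider what one template molecule goes through. During burial it fragments, and some of its cytosines become uracil. Sheltered in mineral, it largely escapes the surface bleaching, and it is then extracted, concentrated and held at about 95°C to activate the polymerase, which adds a little more damage. Taq reads each uracil as thymine, so that molecule's descendants can carry C-to-T or G-to-A changes.

However, it starts alongside roughly a thousand others, mostly damaged at different positions, and direct sequencing reads their combined signal. A visible secondary peak needs roughly 15 to 20% of the product, meaning 150 to 200 founders altered at the same site. Damage between the primers is more likely to affect a few percent or less at any one cytosine. Even a first-cycle polymerase error contributes only about a thousandth of the signal, and the second PCR receives so many copies that it creates no new bottleneck. Concentrated inhibitors could create one, but your thousand copies are already specified as amplifiable.

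The molecule could also meet competitors when you open the tube for nesting. By then its descendants should vastly outnumber any stray amplicons. Contamination before the first round matters more, but it would need to supply hundreds of copies, and a general problem on that scale should show in your blanks or as disagreement between extracts.

You should therefore see twelve identical sequences matching the shared haplotype, with duplicates agreeing. Trim the primers and read both strands, since the first few dozen bases of each trace will be poor.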